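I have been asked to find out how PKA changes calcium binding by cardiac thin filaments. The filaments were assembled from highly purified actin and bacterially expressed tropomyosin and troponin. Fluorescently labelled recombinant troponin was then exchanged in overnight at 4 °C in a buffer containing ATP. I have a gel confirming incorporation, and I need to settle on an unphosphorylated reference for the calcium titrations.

Unexpected phosphate on troponin I arises when exchange takes place in freshly skinned muscle, where retained kinases probably use the ATP to modify incoming protein, even in the cold. With that material, I would apply lambda phosphatase after exchange, just before measuring.

My filaments, however, were built from purified proteins. They bring no tissue kinases, and both the outgoing and incoming troponin came from bacteria and started unphosphorylated. I can use the exchanged filaments directly as my reference. I will titrate calcium with and without PKA treatment and compare the midpoints as usual.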